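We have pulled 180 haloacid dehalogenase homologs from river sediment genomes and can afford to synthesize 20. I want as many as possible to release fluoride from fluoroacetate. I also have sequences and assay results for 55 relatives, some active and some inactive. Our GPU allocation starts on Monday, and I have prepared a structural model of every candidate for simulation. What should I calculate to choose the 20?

The usual move is to simulate everything and favor the tightest halide pockets, but defluorinators and nondefluorinators overlap on that measure, so you could discard good enzymes. They also intermingle on trees. Part of the specificity lies outside the active site, especially in the C-terminal tail, so let your 55 labeled sequences guide you.

1. Align all 235 proteins end to end with a structure-aware tool, leaving the tails untrimmed. One-hot encode the variable columns.
2. Fit a random forest of 1,000 trees to the labeled set, cross-validating node size, splitting rule, and features per split.
3. Evaluate repeated stratified 80/20 splits, then withheld clusters, since close relatives flatter accuracy. Compare with assigning each enzyme its nearest assayed homolog's result. If both fail, buy a diverse set.
4. If the forest holds up, order about 16 varied high scorers, preferably above 0.8, and four with lower scores.
5. Measure fluoride release from all 20, confirm hits using purified protein and ion chromatography, and refit.

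Evidence on new candidates is still thin, and those four lower scorers help check the ranking.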